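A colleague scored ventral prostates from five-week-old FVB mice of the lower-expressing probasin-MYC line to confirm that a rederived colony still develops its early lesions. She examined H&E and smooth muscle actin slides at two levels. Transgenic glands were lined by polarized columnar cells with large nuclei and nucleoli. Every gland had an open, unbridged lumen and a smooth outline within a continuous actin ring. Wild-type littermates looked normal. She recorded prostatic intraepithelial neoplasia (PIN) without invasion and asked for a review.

Her reading is sound. Actin becomes misleading in this model when glands turn cribriform and lose their muscle while keeping basal cells. A bare gland can then be mistaken for cancer, and keratin 5 or p63 is needed to classify it. Here every gland sits inside an unbroken ring, with no bridging or budding. There is no suspect border for a basal stain to resolve, so she can finish with the slides she has.

1. Match each slide to its animal's genotype and age, and confirm that the tissue is ventral lobe.

2. Check the actin stain against vessel walls and the wild-type glands. Muscle should be positive and luminal epithelium negative.

3. With the slides coded, compare the epithelium on H&E with that of the littermates. Score PIN where columnar cells have enlarged nuclei and nucleoli but keep their polarity and an open lumen. Striking nucleoli are expected at this stage and give no reason to upgrade a lesion.

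4. Record for both levels that the sheaths are continuous and that no epithelial nests lie in the stroma or fat.

5. Divide the number of transgenic mice with PIN by the number examined, and give the wild-type result alongside it.

6. Compare the findings with the expected course. This line shows PIN by about four weeks, occasional cribriform lesions from eight weeks, and microinvasion at around a year. PIN alone at five weeks fits.

7. Report PIN with no invasion in the sections examined, and file representative images of both stains.

The colony shows the early phenotype that she set out to confirm, and the record can be signed off as written.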